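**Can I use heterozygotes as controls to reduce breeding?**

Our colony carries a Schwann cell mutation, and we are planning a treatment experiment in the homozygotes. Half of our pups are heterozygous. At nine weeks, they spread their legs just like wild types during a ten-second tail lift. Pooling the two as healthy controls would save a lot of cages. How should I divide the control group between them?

Pooling now could put impaired mice in your healthy baseline and exaggerate how complete any rescue looks. Mild neuropathy can leave the legs spread for a minute or two before they slowly close, whereas wild types generally stay open for six.

First, with welfare approval, video one continuous six-minute suspension per mouse, stopping for distress. Measure the angle between the hindlimbs, blinded, at 1–2 and 4–5 minutes. If heterozygotes are narrower late, use only wild types. These timings come from one model, so inspect each minute and check nerve conduction before pooling.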